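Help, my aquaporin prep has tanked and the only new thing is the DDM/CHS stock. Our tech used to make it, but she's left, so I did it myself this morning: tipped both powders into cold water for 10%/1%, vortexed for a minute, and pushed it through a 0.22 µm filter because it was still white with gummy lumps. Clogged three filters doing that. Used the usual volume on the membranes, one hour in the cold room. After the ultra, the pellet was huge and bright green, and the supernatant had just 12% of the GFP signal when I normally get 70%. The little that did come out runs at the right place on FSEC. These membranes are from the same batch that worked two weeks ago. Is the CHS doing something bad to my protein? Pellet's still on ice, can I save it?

Yes, you can very probably save it, and I doubt the CHS has harmed anything. Your stock hadn't dissolved, so the filters removed much of the CHS along with DDM trapped in those lumps. With too little detergent, your aquaporin stayed in the membranes, which fits the green pellet and normal FSEC peak. Keep the pellet on ice and re-extract today or tomorrow. For a longer wait, resuspend it in buffer with 10% glycerol and flash-freeze.

Discard this morning's stock, since its concentration is unknown. For 50 mL, dissolve 5 g DDM in about 40 mL of room-temperature buffer, using Tris pH 8 at 200 mM final, because CHS is an acid and dissolves poorly in plain water. Once that's clear, add 0.5 g CHS, preferably the Tris salt, and probe sonicate in pulses until translucent, letting it get warm but not hot. Top up to volume and rotate at room temperature until clear, which can take a few hours. Faint opalescence is fine, but there should be no particles, and it should filter easily. Chill before use and freeze spare aliquots at −20 °C.

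Dounce the pellet into the original volume of solubilisation buffer with fresh protease inhibitors, getting it completely smooth before adding detergent. Add the new stock to your usual concentration, typically 1% DDM and 0.1% CHS, and rotate for one to two hours in the cold room. Measure GFP before and after the ultra. If you get near your usual 70% with a normal FSEC peak, carry on with the prep.

If extraction is still poor, test a little untouched membrane with the new stock. Good extraction there means the pellet has deteriorated and you should start from fresh membranes. If both fail, check that the bottle is the same β-DDM your tech used, and look up her concentrations in her notebook.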